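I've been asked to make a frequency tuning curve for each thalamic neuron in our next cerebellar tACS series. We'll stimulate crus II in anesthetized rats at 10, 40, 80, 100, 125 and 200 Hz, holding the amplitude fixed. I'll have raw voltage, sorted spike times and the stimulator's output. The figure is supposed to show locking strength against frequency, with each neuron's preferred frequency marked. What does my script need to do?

My first instinct is to plot the ordinary phase-locking value, but that could carve a dip into a curve just where the neuron locks best. Around 100 Hz, I should expect roughly three quarters of responsive cells to fire at two opposite phases. Their vectors cancel. A 2:1 split leaves a third of the score, and an even split leaves almost nothing.

So each neuron gets two curves from its spike phases θ: PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Doubling brings opposite peaks together. I need both at all six frequencies, since single peaks dominate at the ends of my range and PLV1 suits those.

I'll draw a histogram for every point and count it as responsive if the larger score exceeds 4.2/√N, where N is the spike count. Wherever PLV2 passes and wins, I'll examine waveforms and leftover artifact across phases, because artifact or lost spikes can imitate two peaks. Contaminated points get cleaned again and rescored.

Then I'll mark each neuron's preferred frequency where its larger score is highest among the points that pass.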